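Skimming the degrader curves, I'd have called one enzyme unnecessary. The drug recruits two enzymes to destroy a protein, and a version that recruits just one works equally well. Probably it builds up more inside cells and drives the remaining enzyme harder. So preserved output says little about a disabled route while another stays open.

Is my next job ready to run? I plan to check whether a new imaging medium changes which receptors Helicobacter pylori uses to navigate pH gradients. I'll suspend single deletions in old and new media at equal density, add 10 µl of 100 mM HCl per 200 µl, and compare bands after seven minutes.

I too would be closing one route at a time. A second receptor could be my remaining enzyme, keeping bands alike in both media and hiding a change in the first receptor's role.

Nor could I trust a lost band. Bandless mutants can still flee gradients, probably because a bolus acidifies the whole chamber, and my two media may acidify differently.

I'll switch to a needle source in each medium: 50 mM HCl, about 0.4 picolitres per minute, into 270 µl at unchanged bulk pH. I'll add combined deletions, film the first 30 seconds at least three times per strain, and compare which combinations lose escape.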